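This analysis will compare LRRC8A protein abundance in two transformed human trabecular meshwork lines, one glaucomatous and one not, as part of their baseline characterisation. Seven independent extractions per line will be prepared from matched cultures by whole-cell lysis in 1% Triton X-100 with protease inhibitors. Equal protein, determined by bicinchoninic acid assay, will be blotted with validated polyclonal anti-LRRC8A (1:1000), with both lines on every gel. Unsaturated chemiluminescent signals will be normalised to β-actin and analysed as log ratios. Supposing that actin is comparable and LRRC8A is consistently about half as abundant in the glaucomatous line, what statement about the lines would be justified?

Your design suits a descriptive comparison. Both lines share each gel, the signals are unsaturated, the antibody is validated, and comparable actin removes the main concern about normalisation.

One possible complication is that Triton leaves some membrane protein in the insoluble pellet, so a difference in extraction could resemble a difference in abundance. To explain your result, though, the glaucomatous line would have to yield its LRRC8A only half as efficiently, consistently across seven preparations. One percent Triton is a reasonable way to solubilise this protein, and nothing about these matched cultures suggests such a large disparity.

The other limit is that your seven extractions replicate the measurement of each line, while each diagnosis is represented only once. Donor or transformation differences could easily account for a twofold change. That would matter for a claim about glaucoma, but it doesn't undermine baseline characterisation.

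You can justifiably write, "Under matched culture conditions, LRRC8A protein abundance in Triton whole-cell lysates, normalised to β-actin, was approximately 50% lower in the glaucomatous line than in the non-glaucomatous line (seven independent extractions per line)." Give the back-transformed mean log ratio, about 0.5, with its confidence interval. The statement concerns these two lines, leaving cause, surface expression and channel activity open.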